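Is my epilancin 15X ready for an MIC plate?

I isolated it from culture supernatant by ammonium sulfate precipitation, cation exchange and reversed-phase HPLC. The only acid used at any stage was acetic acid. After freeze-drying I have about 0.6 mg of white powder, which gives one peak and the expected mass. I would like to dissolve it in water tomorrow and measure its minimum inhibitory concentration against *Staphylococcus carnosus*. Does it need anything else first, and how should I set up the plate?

**Best answer:** It is ready, so go ahead tomorrow.

The thing to check with an HPLC-purified epilancin is which acid it has met. When trifluoroacetic acid (TFA) is used, trifluoroacetate stays paired with the basic residues through freeze-drying and can make the peptide look much less potent. Such material should be lyophilized from 2 mM HCl at least three times before testing. Your peptide came from a culture and was purified with acetic acid alone, so it has no trifluoroacetate to remove. The treatment would only cost you four or five days and part of a small sample.

Run an ordinary broth microdilution:

1. Dissolve the powder in sterile water and measure the peptide concentration, for example by amino acid analysis. The powder's weight includes acetate and moisture.
2. Prepare a 40 µM working solution in brain-heart infusion broth.
3. Make a twofold series across twelve wells of a polypropylene plate, leaving 50 µL in each. Set up three such rows.
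4. Dilute a fresh *S. carnosus* culture to 2 × 10⁵ CFU/mL in the same broth, and add 50 µL per well. This gives 10⁵ CFU/mL and final peptide concentrations from 20 to about 0.01 µM.
5. Include wells with cells but no peptide, and wells with sterile broth only.
6. Incubate at 37 °C for 18 hours.
7. Provided that the growth controls are cloudy and the sterile wells are clear, record the lowest concentration with no visible growth.
8. Repeat on another day with a new culture.

Under these conditions, the chloride salt of epilancin 15X has an MIC near 0.16 µM, which gives you a rough reference. One well either way is normal variation. If your value is far higher, look at the stock concentration, the inoculum and the integrity of the peptide.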